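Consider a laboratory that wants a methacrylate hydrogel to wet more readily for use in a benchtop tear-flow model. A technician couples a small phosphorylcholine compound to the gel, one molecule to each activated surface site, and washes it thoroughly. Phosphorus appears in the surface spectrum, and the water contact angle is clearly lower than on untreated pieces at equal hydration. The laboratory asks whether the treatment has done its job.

A fall in contact angle needs a second look when zwitterionic chains have been polymerized outward from a gel. Without free initiator to limit their length, such chains can build a layer micrometres thick and roughen the surface. An implant coated in that way may wet completely and still provoke more fibrosis than a bare one.

Here, each site receives a single small molecule. No chains grow, so there is no runaway layer to roughen the gel, and sacrificial initiator would have nothing to control. The ordinary interpretation holds: the phosphorus shows that the compound is present, and the lower angle shows that the surface wets better.

Complete the assessment in the normal way. Equilibrate treated and untreated pieces in the same buffer, remove surface liquid consistently, and read drops of equal volume after the same delay. Average several positions on each piece, then report the difference and its uncertainty across independently treated pieces. If the decrease is reproducible, accept the treatment and use the gels in the flow model.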